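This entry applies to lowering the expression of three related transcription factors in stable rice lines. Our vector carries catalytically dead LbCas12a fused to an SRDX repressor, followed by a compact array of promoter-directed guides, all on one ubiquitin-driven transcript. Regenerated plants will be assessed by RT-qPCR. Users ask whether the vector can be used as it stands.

The nuclease is dead, so this experiment involves no allele editing. Compact arrays and shared transcripts fall short in rice when the goal is biallelic mutation of every target in T0 plants. That job calls for a separate Pol II guide cassette with hammerhead and HDV ribozymes around each crRNA. For repression, single-transcript designs are effective, so use the existing vector.

1. Clone the spacers into the array, ending with an extra direct repeat. The DNase-dead protein still processes RNA and can release each guide.
2. Transform a control with non-targeting guides in parallel, because tissue culture and the repressor may themselves alter expression.
3. Regenerate several independent lines per construct, since insertion site affects transgene activity.
4. Measure all three transcripts against stable reference genes in matched tissue. Experience with these designs differs between labs, so confirm repression in your own material.
5. Keep lines in which all three are reduced. If one gene resists, try another guide, because binding position within a promoter affects repression.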